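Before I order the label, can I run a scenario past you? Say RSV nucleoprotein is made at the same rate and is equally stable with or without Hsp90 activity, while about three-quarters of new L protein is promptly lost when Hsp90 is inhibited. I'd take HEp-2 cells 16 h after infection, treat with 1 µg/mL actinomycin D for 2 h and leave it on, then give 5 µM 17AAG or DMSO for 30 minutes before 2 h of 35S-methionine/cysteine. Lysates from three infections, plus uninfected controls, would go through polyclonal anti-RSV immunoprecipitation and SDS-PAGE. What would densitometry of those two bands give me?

Each band reports protein that was made during the two-hour pulse, survived until lysis and was recovered by the antibody. Older, unlabelled protein is invisible, so the L accumulated over the first 16 hours won't mask the loss. If the loss is prompt, it will also show up within the pulse, without a chase.

One concern is that losing L could reduce viral transcription and pull both bands down. Actinomycin D blocks host transcription but spares the viral polymerase, so this route is open. However, the cells already hold plenty of mature polymerase and viral mRNA, and the inhibitor is present for only two and a half hours. A large drop is unlikely over that time, and your assumption of unchanged N synthesis leaves little room for one.

The other concern is recovery. L is scarce, and a polyclonal anti-RSV serum may capture it partly through its association with P and nucleocapsids. If the surviving L assembled poorly, the loss would look somewhat greater than it is, but that wouldn't erase the contrast with N. Faintness is the more practical limit, although L's large size gives it many labelled residues and puts it well clear of the other viral proteins. Your uninfected lanes will reveal any host background there.

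I'd expect the N band, at roughly 43 kDa, to give a 17AAG-to-DMSO ratio close to 1, and the L band, at roughly 250 kDa, to give about 0.25. The L-to-N ratio should therefore fall about fourfold, with neither band in the uninfected controls. Use a gel that resolves L, subtract local background, and quantify on a phosphorimager or with separate exposures so that N isn't saturated when the treated L band is measurable. On that basis, I'd order the label.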